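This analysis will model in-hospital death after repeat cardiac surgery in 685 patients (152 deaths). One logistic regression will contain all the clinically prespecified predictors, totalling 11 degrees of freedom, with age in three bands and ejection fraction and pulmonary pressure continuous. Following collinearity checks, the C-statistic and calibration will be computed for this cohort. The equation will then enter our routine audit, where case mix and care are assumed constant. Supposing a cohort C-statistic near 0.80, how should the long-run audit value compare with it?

If I imagine the audit value turning out far below 0.80 despite satisfactory checks, the step I would return to is evaluating the model on the patients used to fit it. Collinearity checks cannot detect fitted noise, and calibration in the development cohort looks good almost by construction, with an overall slope of one. So some optimism would pass unseen, and I need to judge how much.

To change the practical conclusion, it would have to be something like 0.05 or more. Here I have 152 deaths and 533 survivors for 11 degrees of freedom, or nearly 14 deaths per parameter. The predictors are prespecified and all retained, so there is no hidden search inflating that parameter count. A C-statistic of 0.80 in a cohort this size suggests a model likelihood ratio chi-square of very roughly 150, of which noise would contribute about 11. That implies a shrinkage factor a little above 0.9 and optimism in the C-statistic of roughly 0.01 to 0.02. Substantial overfitting therefore seems unlikely.

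I also wonder about the age bands, which discard some information. However, that loss is already reflected in the 0.80 and applies equally in the audit, so it creates no further gap. With case mix and care held constant, the usual reasons for a larger decline are absent too.

I would expect the long-run audit C-statistic to be close to the cohort value and slightly lower, most likely about 0.78 to 0.79. The cohort estimate has its own sampling uncertainty, roughly 0.04 either way at 95% confidence, which exceeds the expected optimism. The most extreme predicted risks may prove slightly too extreme, and a bootstrap would quantify that small correction, but I would take the equation into audit as planned.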